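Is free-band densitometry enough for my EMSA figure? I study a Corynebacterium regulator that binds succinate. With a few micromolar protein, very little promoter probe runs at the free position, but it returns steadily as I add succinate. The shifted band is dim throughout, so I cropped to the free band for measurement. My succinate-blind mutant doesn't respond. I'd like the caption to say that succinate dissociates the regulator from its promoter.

Measuring only free probe counts precipitated DNA as specifically bound. If succinate prevents precipitation, you get your curve with hardly any affinity change, and a mutant that cannot bind succinate still does nothing.

Uncrop the image and quantify complex separately from wells, smear and missing signal, always relative to the probe-only lane. Dissociation should cost the complex what the free band gains.

Before writing that caption, pellet insoluble material and determine Kd in solution, lowering protein if losses are large. Compare no ligand, saturating succinate and a nonbinding analogue. Succinate's increase must clearly outstrip both the analogue's and your replicate variation.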